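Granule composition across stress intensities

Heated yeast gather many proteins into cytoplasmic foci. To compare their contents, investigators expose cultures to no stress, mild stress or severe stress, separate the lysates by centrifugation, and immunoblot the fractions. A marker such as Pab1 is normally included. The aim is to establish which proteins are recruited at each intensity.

A quick reading can wrongly label a protein as specific to severe stress. Native pellets contain only associations that withstand extraction, and those formed under mild conditions may not. Unequal stability then resembles unequal recruitment. The marker offers no protection, since Pab1 can sediment from a lysate in which other proteins have dispersed.

The remedy is to run a crosslinked series beside the native one. Immediately after stress, half of every culture, controls included, receives 1% formaldehyde for 1 hour on ice and is quenched with 0.1 M glycine. Washed cells are lysed cold, cleared at 2,000 × g and fractionated at 10,000 × g, for 10 minutes each. Crosslinks are reversed in sample buffer at 95°C for 20 minutes.

Within each series, enrichment is the stressed pellet-to-supernatant ratio divided by the unstressed ratio. Provided that cytosolic Pyk1 remains soluble, enrichment confined to fixed samples, together with visible foci, points to labile recruitment. The supporting evidence is limited, so conditions should be checked against microscopy for each protein. Identifying the granule requires colocalization.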